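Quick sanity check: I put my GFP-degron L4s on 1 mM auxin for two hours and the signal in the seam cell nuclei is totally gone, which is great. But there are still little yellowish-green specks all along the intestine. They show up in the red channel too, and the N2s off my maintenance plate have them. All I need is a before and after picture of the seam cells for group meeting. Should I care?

No, those specks are almost certainly gut granules, the autofluorescent lysosome-related organelles in the worm intestine. They glow across several channels, and seeing them in N2s, which have no GFP, tells you they have nothing to do with your tag. Losing the seam cell signal after two hours on 1 mM auxin is just what you'd hope for, so go ahead and take the pictures.

For a clean pair:

- Set the exposure on an untreated L4, keeping the nuclei below saturation, then use the same illumination, exposure and gain for the treated animal. Apply the same display range to both, since autoscaling will make the granules and background look much brighter in the depleted worm.
- Choose animals lying on their sides and focus on the seam nearest the coverslip. If the gut glow is distracting, frame the cells beside the pharynx or near the tail.
- Take a DIC or brightfield image at the same plane, so people can see that the nuclei are present and in focus when the GFP is gone.
- Use a bandpass GFP filter if you have one, because a longpass lets through more of the yellow autofluorescence.

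Separate, stage-matched animals are fine for the before and after. A 2 to 3% agarose pad with a few millimolar levamisole will hold them still, and finding focus in transmitted light avoids bleaching the GFP. On the slide, mark the seam nuclei with arrowheads and label the specks as gut autofluorescence.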